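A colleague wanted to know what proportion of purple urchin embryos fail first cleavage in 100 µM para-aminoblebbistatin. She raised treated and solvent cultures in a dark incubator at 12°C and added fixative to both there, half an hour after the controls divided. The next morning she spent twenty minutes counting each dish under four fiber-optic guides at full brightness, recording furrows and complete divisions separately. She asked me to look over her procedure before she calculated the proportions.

Her procedure is sound, and she can use the counts as they stand. Bright lamps are a concern with this inhibitor when the embryos under them are alive. In that case, 5–7 minutes of intense white light can release the arrest and let furrows advance, making the drug seem less effective than it was.

These embryos were fixed before they left the incubator. Fixed cells cannot constrict, so whatever the lamps did to any remaining drug the next morning could not change their shapes. Her counts describe the cultures at the moment of fixation. She has no reason to recount in dim light or to add an illumination control.

She should divide the number of embryos that had not completed cleavage by the total scored in each dish, and report the treated and solvent proportions together with the fixation time. Furrowed but undivided embryos can be listed as their own category, with slight equatorial flattening read as an ordinary feature of arrest. She can keep using whatever brightness makes the fixed embryos easiest to score.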